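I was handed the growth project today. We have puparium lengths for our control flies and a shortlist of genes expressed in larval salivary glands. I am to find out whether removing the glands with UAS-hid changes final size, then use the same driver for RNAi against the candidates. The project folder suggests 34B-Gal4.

Both halves depend on the driver. I need live puparia to measure, and I need to attribute any knockdown effect to the glands. That rules out 34B. Like AB1, C147 and T155, it leaves no larvae alive with hid. The likely explanation is activity in vital tissues, where my hairpins would act too.

I'll use GawB-derived hsp70-Gal4 with no heat shock, relying on its constitutive gland expression. Warmth could turn it on everywhere, so I'll rear at 25°C and stay under 30°C at the microscope. Glandless animals need soft food, and diet affects size, so every genotype gets fresh yeast paste, kept moist.

Before measuring anything, I want to see nuclear GFP confined to the glands in all three instars. Then I want hid animals that lack glands and still pupariate. Passing both checks would justify starting RNAi, although expression in dispensable tissues would remain possible.

I have no reliable figures for survival or developmental delay, so I'll record both in a small first cross.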